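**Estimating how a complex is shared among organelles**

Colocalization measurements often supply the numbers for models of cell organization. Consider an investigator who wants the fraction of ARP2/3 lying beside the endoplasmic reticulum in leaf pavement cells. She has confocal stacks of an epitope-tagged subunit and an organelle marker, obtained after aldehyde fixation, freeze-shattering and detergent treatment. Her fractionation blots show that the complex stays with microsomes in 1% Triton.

That fraction describes only the protein surviving preparation. Despite its resistance in microsomes, ARP2/3 can escape aldehyde-fixed cells, and uneven loss would bias the estimate.

She should prepare new tissue with the crosslinker MBS, using 400 µM for 20 minutes, followed by 200 µM alongside the aldehydes for one hour. Both solutions contain 0.05% Triton and exclude amines and thiols. Permeabilization in 0.1% Triton is then acceptable, while saponin alone remains unvalidated.

Because the loss has not been measured, she should compare preparations with and without MBS before dividing organelle-associated signal by total signal.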